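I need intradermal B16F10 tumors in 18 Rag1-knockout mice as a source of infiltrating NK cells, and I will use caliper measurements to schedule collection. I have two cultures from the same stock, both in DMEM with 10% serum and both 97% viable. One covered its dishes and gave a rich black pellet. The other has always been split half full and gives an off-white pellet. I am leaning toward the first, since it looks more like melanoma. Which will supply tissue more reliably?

Use the off-white culture. B16F10 establishes tumors best when it pellets pale, whereas blackening goes with overgrowth and a dendritic state that yields small or missing tumors. Equal viability cannot distinguish the two, because both kinds of cell are alive.

Expand the pale cells across additional dishes, always splitting before 80% confluence, and recheck their color at each spin. Throw out the black culture, and thaw a replacement if you need a backup. Color has not been widely validated as a predictor, so log it beside tumor diameters in your knockout hosts.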